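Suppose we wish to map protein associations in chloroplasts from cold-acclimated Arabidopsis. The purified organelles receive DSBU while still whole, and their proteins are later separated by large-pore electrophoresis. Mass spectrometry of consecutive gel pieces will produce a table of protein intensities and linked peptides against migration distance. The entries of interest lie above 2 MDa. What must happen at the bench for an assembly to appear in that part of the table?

An assembly must stay connected, dissolve, and migrate. Treatment with about 1 mM DSBU provides the connections, so the detergent need not be gentle. That same treatment obstructs dissolution, leaving digitonin largely ineffective and dodecyl maltoside useful mostly below our range. Hence we extract with 1% SDS. Migration requires charge, which bound SDS already provides, so we drop Coomassie and put 0.1% SDS in the cathode buffer. Experimental backing is modest, but the reasoning can be checked: without DSBU, the upper slices should lose most of their signal.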